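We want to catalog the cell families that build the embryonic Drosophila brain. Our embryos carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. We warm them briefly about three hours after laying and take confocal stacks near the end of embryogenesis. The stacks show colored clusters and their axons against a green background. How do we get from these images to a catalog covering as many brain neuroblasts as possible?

A colored cluster arises when recombination switches the reporter in one cell and its descendants inherit the change. A clone therefore records only what that cell produced after switching.

If switching occurred in the neuroectoderm, one early pulse could mark any future neuroblast and its whole family. In the ventral nerve cord, however, it appears to occur once the neuroblast has delaminated, often after its first division. Two things follow. An early pulse undersamples neuroblasts that delaminate late, and even a well-timed pulse often misses first-born cells. Broad coverage thus requires pulses matched to different delamination times.

That timing is inferred from limited nerve cord evidence, so begin by testing it in the brain.

1. Collect eggs for one hour at 25°C for each of two separate cohorts.
2. Shock one at stages 5–8, about 2.5–3.5 hours after laying, and the other at stage 11, about 6–7 hours. Start with 28 minutes on sealed agar plates in a 37°C bath, adjusting until clones are separable.
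3. Curb further switching at 14.5°C, for 16–18 hours in the early cohort and 20 hours in the late one.
4. Strengthen fluorescence at 25°C for 5.5 and 2 hours, respectively.
5. Image live at stages 16–17. Identify clones by position and axon paths, using the default GFP for orientation.
6. Tally lineages by cohort. If some appear mainly after the late pulse, keep both windows. Move the pulse toward the delamination time of any lineage that stays scarce before screening more embryos.

Describe early lineages from the early cohort, since they already have several progeny by stage 11. Treat cell counts as minimums, and check for missing cells against dye-labeled references where these exist. When you need a whole family, label a single neuroectodermal cell with DiI.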